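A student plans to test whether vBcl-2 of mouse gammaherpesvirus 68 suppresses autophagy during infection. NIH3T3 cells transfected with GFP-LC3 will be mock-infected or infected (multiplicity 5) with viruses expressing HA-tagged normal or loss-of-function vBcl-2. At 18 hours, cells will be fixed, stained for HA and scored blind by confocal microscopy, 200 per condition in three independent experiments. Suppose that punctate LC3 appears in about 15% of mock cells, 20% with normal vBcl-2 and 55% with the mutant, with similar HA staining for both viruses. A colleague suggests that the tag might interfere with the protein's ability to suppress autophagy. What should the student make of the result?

The obvious reading is that vBcl-2 restrains the accumulation of autophagosomes during infection. Cells infected with virus carrying the normal protein stay close to the mock level, at 20% against 15%, whereas loss of vBcl-2 function raises the proportion with LC3 puncta to 55%. Similar HA staining argues against poorer infection or lower expression of the mutant as the explanation.

Could the tag undo that reading? A tag can obstruct a binding surface or disturb localisation, and if this one had disabled vBcl-2, both viruses would behave like the mutant and give similarly high counts. Instead, the tagged normal protein holds puncta to within five percentage points of mock, so it is evidently working. Any partial impairment would push that count upwards and narrow the gap, making the experiment underestimate what the native protein can do. Both proteins also carry the same tag, so its presence alone cannot account for the 35-point difference between them. The colleague's suggestion would have deserved attention if the two viruses had looked alike, but it does not explain this outcome.

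Provided the three experiments agree, the student should conclude that functional vBcl-2 keeps LC3-positive autophagosomes near baseline in infected NIH3T3 cells at 18 hours, supporting a role in suppressing autophagy. That conclusion holds without repeating the work with untagged viruses.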